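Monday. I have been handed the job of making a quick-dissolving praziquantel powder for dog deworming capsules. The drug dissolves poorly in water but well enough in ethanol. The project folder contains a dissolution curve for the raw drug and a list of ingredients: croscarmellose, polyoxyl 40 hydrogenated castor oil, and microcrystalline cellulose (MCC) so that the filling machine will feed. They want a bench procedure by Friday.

Powders with identical ingredients can give very different dissolution curves, depending on which solids were present as the solvent evaporated. Drying with MCC can put release ahead of a dry blend or behind it, so I shouldn't just wet everything together.

My main decision is therefore to add the MCC last. Per part of drug, I'll dissolve 0.5 parts surfactant with it in minimal ethanol and knead that into 2.5 parts croscarmellose. After a day at 40 °C, I'll collect the 0.3–0.85 mm granules. Then I'll add dry MCC until Carr's index, 100 × (tapped density − bulk density) / tapped density, is around 20% or less.

Could I judge it by solubility or diffraction? No, because a highly soluble, mostly amorphous powder can still release slowly. I need early dissolution samples.

This recipe rests on ezetimibe alone, and other labs' experience is mixed. I'll also make a dry blend and a batch of identical composition and sieve cut with MCC present during drying. Those curves will decide Friday's procedure. Any advantage may be smaller in dogs.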